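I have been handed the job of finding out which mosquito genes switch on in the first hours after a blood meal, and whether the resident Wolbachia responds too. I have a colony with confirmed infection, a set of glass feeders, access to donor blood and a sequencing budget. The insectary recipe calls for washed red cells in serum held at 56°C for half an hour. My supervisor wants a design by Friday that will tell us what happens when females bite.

The usual approach would be to compare that recipe with sugar, but a biting female never drinks heated serum. Heating disables components that keep working in the gut for hours. I could misjudge hundreds of host genes and miss a Wolbachia rise altogether, however clean my replicates looked.

So I need three groups. I will divide each donor's serum, heat one portion by the recipe and leave the other fresh, then combine each 1:1 with the same washed cells. A hemolysis assay will show whether the fresh portion has active complement. Both meals and sugar will be fed together, and at six hours I will take at least four pools of five abdomens from each. I will request ribosomal depletion to retain bacterial messages.

Fresh versus sugar answers my supervisor's question. Fresh versus heated measures what heating does, while heated versus sugar describes only our recipe. Each gets a confidence interval.

The evidence for this is narrow, so I must measure the size here. I also cannot assume complement is responsible, since heat alters other components.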